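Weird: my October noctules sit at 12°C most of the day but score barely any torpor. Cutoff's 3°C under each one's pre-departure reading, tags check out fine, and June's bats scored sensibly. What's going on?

Most likely your "pre-departure" readings are coming from cold bats. October noctules often skip foraging, and in cool weather skin can read low even at a real exit. A reference of 12°C gives a cutoff of 9°C. In June they warmed up and left most nights, so the rule worked.

List the reference values and plot a few low ones on their traces. Anything below about 30°C is suspect, and the trace will help show which problem you have:

1. If she stays cold and the signal continues all night, she never left. Discard that reference.
2. If the signal vanishes while she still reads cold, it's either a dropout or a departure before her skin registered warm. Neither gives a usable reference.
3. If she warms and leaves, but the reference comes from before the rise, your window is mistimed. Autumn noctules can leave before sunset, so use the last warm 5–10 minutes before the actual exit.

I'd give each bat one baseline, subtract 3°C, and apply it to all her days. Use the median of her confirmed warm departures or, if those are scarce, try the 80th percentile of all her readings. That rule is unvalidated and needs over a fifth of her record to be warm, so check on the trace that it lands among warm readings. If not, use a higher percentile, a full arousal plateau or the other bats' median cutoff. Rescore June the same way to keep the seasons comparable. Those days at 12°C should then come out as almost continuous torpor.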